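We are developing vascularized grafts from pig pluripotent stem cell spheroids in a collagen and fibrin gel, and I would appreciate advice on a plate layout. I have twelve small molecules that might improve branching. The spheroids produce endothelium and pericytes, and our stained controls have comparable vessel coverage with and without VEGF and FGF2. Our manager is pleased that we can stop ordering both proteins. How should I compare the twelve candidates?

Keep both proteins for now, and give every candidate two sets of wells on the same plate: basal medium, and basal medium with 50 ng/mL VEGF plus 20 ng/mL FGF2. Include vehicle wells for each.

Comparable coverage tells you only that untreated cultures can manage without supplements. These factors push vessels to sprout outward, while networks otherwise start within the spheroids, and additives can act very differently in the two settings. For example, 8Br-cAMP can produce endothelial sheets only when supplements are present, and other compounds can abolish vessels in just one medium. Dropping the proteins would hide such behavior.

Start treatment after induction and refresh every three days. Measure final coverage, branch count and branch length relative to the matching vehicle, scoring sheets separately so they cannot pass as better coverage. Advance candidates that help in either medium, and test the compound-by-medium interaction in independent differentiations.

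Transfer to pig cells and your gel is uncertain, so first image controls around day 6 to see whether supplements increase sprouting.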